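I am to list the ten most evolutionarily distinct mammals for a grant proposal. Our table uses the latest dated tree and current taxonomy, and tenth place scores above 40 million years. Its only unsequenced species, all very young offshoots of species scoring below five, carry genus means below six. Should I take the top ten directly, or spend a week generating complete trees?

Most people would ask whether the table is outdated, but both its tree and its names are current.

What catches my eye is that some entries are borrowed, and borrowed values can describe their donors better than their recipients. Imputed distinctiveness can run high or low, depending on method, while tree-derived scores hold up. Labs disagree about this, so I would check by recalculating wherever such a score might win or lose a place.

That requires an imputed species within plausible reach of the cutoff. Even doubled, mine stay below twelve. Nor can one be a hidden ancient lineage, since each shares nearly all its history with a low-scoring relative. Every real contender already has a score from the tree.

I'll sort the table, take the top ten, and cite its version in the proposal.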